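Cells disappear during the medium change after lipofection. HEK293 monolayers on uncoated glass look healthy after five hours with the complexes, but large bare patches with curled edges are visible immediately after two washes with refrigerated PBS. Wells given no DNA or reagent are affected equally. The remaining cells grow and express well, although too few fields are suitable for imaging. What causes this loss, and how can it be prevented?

The washes are peeling the cells off. HEK293 cells attach weakly to bare glass, and cold PBS loosens them further, especially if it lacks calcium and magnesium. The flow then lifts the monolayer in sheets, leaving curled edges. Equal loss in the untreated wells rules out the lipofection.

The simplest fix is to omit the washes and replace the medium directly with complete medium at 37 °C. Work on a few wells at a time, remove liquid by pipette instead of vacuum, leave a thin layer behind, and add slowly down the wall. If the complexes are in complete medium and the cells tolerate them overnight, skip the change altogether.

Coat the glass as well, since the same loss can occur during fixation and staining. Apply 0.1 mg/mL poly-D-lysine for 30 to 60 minutes, rinse three times with sterile water because free polymer is toxic, and let it dry. Seed at least 24 hours ahead, aiming for 50 to 70% confluence at transfection, as continuous sheets peel more readily. If cells still lift, try fibronectin at about 10 µg/mL.

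For any essential rinse, use warm PBS or HBSS containing calcium and magnesium. At fixation, adding an equal volume of warm 8% formaldehyde directly to the medium for 10 to 15 minutes secures the cells before any washing.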